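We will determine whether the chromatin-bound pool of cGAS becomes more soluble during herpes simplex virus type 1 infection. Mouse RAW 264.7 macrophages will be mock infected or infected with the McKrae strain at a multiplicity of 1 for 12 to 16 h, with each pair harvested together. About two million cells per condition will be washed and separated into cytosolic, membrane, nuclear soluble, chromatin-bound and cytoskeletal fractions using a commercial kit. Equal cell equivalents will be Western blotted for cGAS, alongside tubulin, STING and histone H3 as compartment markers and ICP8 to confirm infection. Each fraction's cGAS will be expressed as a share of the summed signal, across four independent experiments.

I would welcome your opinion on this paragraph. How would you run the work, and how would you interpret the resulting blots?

The straightforward reading is that a fall in the chromatin-bound share of cGAS, matched by a rise in the nuclear soluble or cytosolic share, means that infection makes cGAS more soluble. Paired harvests, equal cell equivalents and shares of the summed signal suit that question well.

Cell death could undo this if a substantial part of the harvest consisted of cells whose chromatin was breaking down. That is unlikely under these conditions. A multiplicity of 1 initially infects at most roughly two-thirds of the cells, RAW 264.7 cells support HSV-1 less well than typical permissive lines, and 12 to 16 h allows about one replication cycle. Some cells will die, but washing removes detached ones, and ruptured cells tend to lose soluble protein, which works against an apparent gain. Extensive chromatin breakdown should also show up as histone H3 in the soluble fractions.

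I would run it as written, using one harvest time within that window and noting viability during the cell count. Keep extraction volumes and times identical, since salt exposure affects cGAS release. Run each pair on one gel, using a mouse-reactive cGAS antibody and unsaturated exposures, and compare the chromatin-bound shares as four paired observations.

Tubulin should be mainly cytosolic, STING mainly in the membrane fraction, H3 in the chromatin fraction and ICP8 only in infected samples. Look at the raw cGAS bands alongside the shares, because true release should strengthen the soluble bands as well as weaken the chromatin band. Unchanged shares would mean no detectable bulk redistribution at that time.

The design is sound, and the straightforward reading holds. A reproducible shift of cGAS into soluble fractions, with H3 staying in place, supports increased solubility of the chromatin-bound pool during infection.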